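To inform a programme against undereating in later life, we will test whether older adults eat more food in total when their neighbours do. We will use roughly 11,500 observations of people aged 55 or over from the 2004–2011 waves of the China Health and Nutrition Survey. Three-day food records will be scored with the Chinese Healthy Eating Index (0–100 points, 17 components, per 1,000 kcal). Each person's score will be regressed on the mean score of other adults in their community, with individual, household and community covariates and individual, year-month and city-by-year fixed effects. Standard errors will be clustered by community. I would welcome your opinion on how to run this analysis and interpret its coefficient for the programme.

Let's follow the food from the plate to the coefficient. An older woman eats for three days, and the record captures what she ate and how much. So far we still have the quantity the programme cares about. Next we sort the foods into components, divide by her energy intake, and convert those densities into capped scores. At that division, the total amount gets left behind. If she halves every portion, going from 1,800 to 900 kcal a day, her score is essentially unchanged. Her neighbours' records go through the same step, so amount has been removed from both sides of the regression.

Could the score still stand in for quantity? It would have to track changes in a person's intake closely, and we have no reason to expect that. Eating more rice and oil can lower it, while eating more fruit and dairy can raise it. A whole village could eat a fifth more with no movement in anyone's score. Different food groups or weights might shift the estimate for diet quality, but would not restore the missing calories.

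Then we follow the food back to its source. Neighbours share markets, harvests and often interviewers. Our fixed effects remove stable personal differences and citywide shocks, but community-level changes remain, and these could plausibly explain much of a modest association. Influence also runs both ways, and clustering fixes neither problem.

As planned, then, the coefficient tells us how diet quality moves with neighbours' diet quality, and cannot tell us whether anyone eats more. We should return to the same records and regress daily kcal on the mean daily kcal of other community adults, excluding the person's own household. We keep the fixed effects and clustering, account for activity and local prices, and add protein intake, low energy intake and weight loss as secondary outcomes. We then report kcal per 100 kcal change in neighbours' intake, particularly among those underweight at baseline, as an association that a programme pilot would need to confirm.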